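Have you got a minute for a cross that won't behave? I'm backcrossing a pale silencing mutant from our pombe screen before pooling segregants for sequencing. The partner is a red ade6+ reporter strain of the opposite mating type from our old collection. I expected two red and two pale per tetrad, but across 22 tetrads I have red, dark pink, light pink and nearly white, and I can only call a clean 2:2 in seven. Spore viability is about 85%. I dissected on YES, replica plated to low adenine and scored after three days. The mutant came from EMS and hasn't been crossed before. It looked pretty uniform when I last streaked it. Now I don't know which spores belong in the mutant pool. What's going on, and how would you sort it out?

My best bet is that a second locus affecting color is segregating. Four shades from a uniform mutant fit that well, so hold off on pooling. First, count only complete tetrads: at 85% viability, only about half will have four survivors.

These are the causes I'd consider, in order:

1. The old partner has a different background. The prime suspect is the endogenous ade6 allele, since M210 is dark red and M216 is pink. The allele can also split your mutant class: desilenced otr1R::ade6+ tends to look nearly white with M210 but pink with the deletion allele ade6-DN/N. Sequence that locus in both parents using flanking primers, and check by PCR that both have the reporter at the same site. If they differ, change partners. The DN/N shade varies between labs, so type a few pink and white spores to see whether color follows the allele.
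2. EMS left a modifier or a second silencing mutation. Backcross a nearly white spore and one of each pink class to the unmutagenized background. Single mutants should give 2:2, while a double will split into several shades again.
3. The shades reflect epigenetic variation or scoring. Replica patches vary in density, and three days is early. Restreak a few complete tetrads for single colonies on low adenine beside both parents, grow for four or five days at 30°C, then refrigerate overnight. Genetic differences should breed true, while epigenetic states tend to sector or switch.

Start the restreaks today, along with two crosses: the unmutagenized screen parent to the old partner, and your mutant to an opposite mating type version of the screen parent, if you have one. Random spores are enough for the first. If it gives several shades, the background is responsible. Uniform red doesn't exclude an ade6 difference, which may show only once silencing is lost. If the second still gives several stable shades, suspect two EMS mutations.

Build the pools from a cross that gives clean 2:2, using about 20 to 30 retested pale segregants and a similar number of red siblings. Freeze each separately, and sequence the parents too.

If you can't wait, pool only the stable palest and reddest spores from this cross, dissecting more if necessary. Expect more than one linked region, possibly including ade6 itself.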